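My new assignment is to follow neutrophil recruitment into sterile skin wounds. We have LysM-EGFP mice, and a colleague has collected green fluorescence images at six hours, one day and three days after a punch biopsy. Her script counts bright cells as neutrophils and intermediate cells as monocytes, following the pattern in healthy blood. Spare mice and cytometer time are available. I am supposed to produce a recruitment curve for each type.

The script assumes that a difference in resting blood survives in a wound. Yet EGFP reports lysozyme promoter activity, which can shift with activation and maturity. In spleens with established Listeria infection, the severalfold resting gap closes and the two histograms largely overlap. That finding has a thin evidence base and cannot tell me what skin does, but it means I need independent markers before trusting brightness here.

First, I will prepare cells from matching wounds at all three times, alongside unwounded skin, and acquire everything at the same settings. Healthy skin has few neutrophils, so I will include resting blood as another control.

Next, I will gate CD11b-positive cells without looking at green fluorescence. Ly6G-positive, Ly6C-intermediate cells will be my neutrophils, and Ly6G-negative, Ly6C-high cells my inflammatory monocytes.

Then I need two numbers per mouse. One is neutrophil median EGFP divided by monocyte median EGFP. The other is overlap, which I get by giving both histograms the same bins, scaling each to total one, and summing the lower value in each bin. With equally common populations, an overlap of 0.6 would mean mislabeling at least 30 percent of cells wherever I put the cutoff.

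If the resting controls separate and the surface stains stay clear in wounds, I can reasonably attribute any merging to biology. I will then compare each population with its own baseline. Monocytes brightening would inflate the neutrophil curve, while neutrophils dimming would depress it.

Finally, I will decide separately for each time point. Where separation holds, I can calibrate an imaging cutoff against stained cells. Where overlap is substantial, the images give only a myelomonocytic count, and separate curves will need another label or a depletion shown by surface markers to be selective.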